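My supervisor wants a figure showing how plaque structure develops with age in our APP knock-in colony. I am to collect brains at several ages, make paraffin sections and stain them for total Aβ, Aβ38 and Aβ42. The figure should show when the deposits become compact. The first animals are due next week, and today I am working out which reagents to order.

Ordinarily I would fix in paraformaldehyde (PFA) and retrieve with formic acid, but that combination can make knock-in plaques appear diffuse and blur or erase the Aβ38 signal. I could mistake poor preservation for immaturity. Its success on human brain guarantees nothing here.

So I will order Bouin's fluid, which yields solid plaques, and remember that its picric acid is explosive if it dries. Each brain will go into it for a day, directly after PBS perfusion. At every age I will divert a few hemispheres to PFA, because the evidence is qualitative and covers only two lines at 4 to 12 months.

After embedding, I will cut 6 µm sections, dewax them and give them four minutes of 98% formic acid. I want an N-terminal antibody plus Aβ38 and Aβ42 together, since Aβ42 hardly registers the problem. Thioflavin S on untreated neighbouring sections will check the cores.

The figure will come from Bouin's tissue. Before calling any deposit diffuse, I will compare the matched halves at the same exposure.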